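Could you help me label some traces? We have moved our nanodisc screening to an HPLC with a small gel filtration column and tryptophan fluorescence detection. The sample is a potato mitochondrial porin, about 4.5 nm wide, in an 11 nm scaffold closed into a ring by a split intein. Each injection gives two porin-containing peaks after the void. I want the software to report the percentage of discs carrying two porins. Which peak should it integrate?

The usual choice is the first peak, but that assumes a second porin enlarges the disc. Your closed belt caps the perimeter, so added protein replaces lipid. Two porins span your roughly 9 nm bilayer and can form a compact oval that elutes later, even alongside one-porin discs from a smaller scaffold.

Integrate both peaks and provisionally label the second as two copies. Evidence for this reversal is narrow, so before reporting percentages, scale up one assembly, collect the peaks separately and count barrels in cryo-EM class averages from each.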